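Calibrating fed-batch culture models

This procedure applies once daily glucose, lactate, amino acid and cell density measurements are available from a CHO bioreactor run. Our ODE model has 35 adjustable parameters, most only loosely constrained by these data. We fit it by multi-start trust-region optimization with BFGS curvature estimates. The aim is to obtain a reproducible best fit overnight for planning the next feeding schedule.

1. Orthonormalize the gradient g and Newton direction −B⁺g, where B⁺ is the approximate Hessian's pseudoinverse, which tolerates singularity.
2. Minimize the quadratic model within that plane and the trust radius. Exact full-space solutions, however cheap, usually produce fewer successful starts per gradient evaluation, probably because they track BFGS errors more faithfully.
3. Pilot both solvers on matching starts, because findings vary elsewhere. Count finishes within two negative log-likelihood units of the pooled best.
4. Compare counts and counts per gradient evaluation, since quick stops can conceal failures. Adopt exact solving only if it is clearly better.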